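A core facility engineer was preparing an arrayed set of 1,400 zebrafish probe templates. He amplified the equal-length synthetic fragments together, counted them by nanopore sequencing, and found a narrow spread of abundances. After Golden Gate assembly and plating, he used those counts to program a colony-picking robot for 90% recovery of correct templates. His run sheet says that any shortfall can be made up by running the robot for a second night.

Assembly, transformation and plating can badly unbalance an even pool, so 90% is a best case, possibly tens of points too high. A second night would barely recover depleted templates. Because skew varies, he should sequence plasmids scraped from spare plates holding far more colonies than he will pick. Expected recovery after N picks is 1 − (1 − u·p·q)^N averaged over all templates, where p is plate frequency (zero if unseen), and pilot clones supply the pure, readable fraction u and error-free fraction q. If that plateaus below 90%, he should remake the missing templates.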